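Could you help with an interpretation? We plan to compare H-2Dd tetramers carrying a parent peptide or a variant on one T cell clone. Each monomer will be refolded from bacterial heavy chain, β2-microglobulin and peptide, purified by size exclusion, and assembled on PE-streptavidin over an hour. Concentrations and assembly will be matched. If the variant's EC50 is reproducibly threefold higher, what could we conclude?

A modest shift after a short incubation resembles an unfinished displacement, in which a stabilising protein leaves slowly and rides through the washes. That happens with empty H-2Dd/TAPBPR: after an hour, even high-affinity peptide leaves chaperone attached, and the EC50 is about 2.5-fold higher. Those preparations need tenfold peptide overnight at 4 °C, with loss of the TAPBPR band confirmed.

But this requires a chaperone to be there in the first place. Your molecules fold around their peptides without one, and your hour is spent only on joining biotin to streptavidin. Prepare and titrate them as planned. You could conclude that the variant tetramer stains this clone less effectively, whether through weaker receptor recognition or a less stable peptide–MHC complex, and report the threefold difference as measured.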